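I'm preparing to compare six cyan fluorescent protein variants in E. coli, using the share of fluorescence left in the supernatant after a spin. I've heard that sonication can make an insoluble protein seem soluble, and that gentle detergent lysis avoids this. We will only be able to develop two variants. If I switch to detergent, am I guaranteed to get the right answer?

No, there is no guarantee. Bright proteins can certainly be mostly insoluble, but the case against sonication rests on bench experience, and findings vary from lab to lab. B-PER without sonication is your best bet, though it has not been proved superior and might leave some soluble protein unextracted.

Grow matched replicates, with mEGFP and empty-vector controls. Resuspend in 4 mL of B-PER per gram of wet cells, rock for 15 minutes, and spin for 10 minutes at over 20,000 × g. Resuspend each pellet to its supernatant's volume, subtract background, and calculate the supernatant's share of their combined fluorescence. Poor extraction of mEGFP means that all samples need better lysis.

Before eliminating anything, divide cultures of three variants and mEGFP between detergent and sonication. Agreement means you can use either. Where sonication gives more, examine both supernatants by size-exclusion chromatography. Additional aggregates support the detergent result, while additional normal-sized protein points to incomplete detergent extraction.

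Use B-PER to draw up a provisional shortlist, and let size exclusion confirm your final two.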